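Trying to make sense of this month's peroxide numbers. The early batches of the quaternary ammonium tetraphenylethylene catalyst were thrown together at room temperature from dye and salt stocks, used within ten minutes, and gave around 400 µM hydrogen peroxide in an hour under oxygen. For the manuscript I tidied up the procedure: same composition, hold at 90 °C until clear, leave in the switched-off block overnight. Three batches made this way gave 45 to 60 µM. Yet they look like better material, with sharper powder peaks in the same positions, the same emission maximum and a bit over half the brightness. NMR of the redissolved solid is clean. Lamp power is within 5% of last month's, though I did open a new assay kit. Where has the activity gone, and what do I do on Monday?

Most likely you have annealed away your surface area. Quick mixing traps small, imperfect aggregates, whereas dissolving and cooling overnight grows larger crystals with much less surface exposed to oxygen. Sharper peaks in the same positions and an unchanged emission maximum suggest the same packing in bigger domains, and the clean NMR argues against decomposition. Lost defect sites may contribute too. The lower brightness could simply reflect settling or scattering, and the lamp change is far too small to matter.

On Monday, clear the kit first, since it changed too. Run fresh peroxide standards at 0, 50, 200 and 400 µM, diluted into its working range, and spike a filtered reaction sample to check recovery. Use the old kit alongside if any remains.

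Then split one mixture three ways. Use one portion within ten minutes as before, heat another until clear and plunge it into ice with stirring, and give the third the overnight treatment. Meanwhile, test an existing slow-cooled batch with and without 15 minutes of cool sonication. Keep loading, stirring and oxygen supply identical, use duplicates, and sample at 15, 30 and 60 minutes. Look at each under a microscope, and use DLS on those that stay suspended.

If the fresh mixture returns to about 400 µM and quenching or sonication recovers activity, size is the main explanation. If only the unheated one works, heating may be removing active defects or changing something your NMR of the solid missed, so check the supernatant, including its pH. If the fresh mixture is also poor and the assay is sound, remake the stocks and check oxygen delivery.

For the manuscript, I'd return to room temperature mixing and specify concentrations, addition order, stirring and age at use. Test it after ten minutes, an hour and a day to establish the usable window. Keep the annealed batches as a comparison, because a roughly eightfold activity difference at the same composition is a useful result.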